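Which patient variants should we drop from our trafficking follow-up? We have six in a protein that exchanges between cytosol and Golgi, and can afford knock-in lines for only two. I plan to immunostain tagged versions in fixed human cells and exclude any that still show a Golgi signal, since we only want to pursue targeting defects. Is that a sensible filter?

That filter could discard your best candidates. A cycling protein can lose most of its targeting yet stain normally, as is known for a GBF1 truncation in HeLa cells. Processing can also wipe out real localization. Labs' results are mixed, so check your staining against living cells.

Image fluorescent variants live at matched, near-endogenous levels with an independent Golgi marker. Subtract background, divide summed Golgi fluorescence by summed whole-cell fluorescence, and compare with wild type and free tag. Choose your knock-ins from the variants whose live share falls.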